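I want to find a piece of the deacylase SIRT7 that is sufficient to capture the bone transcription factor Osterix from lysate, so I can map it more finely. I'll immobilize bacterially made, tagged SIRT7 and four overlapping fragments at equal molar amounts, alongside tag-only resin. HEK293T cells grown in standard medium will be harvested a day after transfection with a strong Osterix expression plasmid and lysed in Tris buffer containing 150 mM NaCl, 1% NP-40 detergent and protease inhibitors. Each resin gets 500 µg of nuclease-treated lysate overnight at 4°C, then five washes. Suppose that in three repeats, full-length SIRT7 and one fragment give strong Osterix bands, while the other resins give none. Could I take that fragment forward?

Your claim is that a piece of SIRT7 is sufficient to capture Osterix from lysate, so what matters is whether anything else could plausibly give that pattern. Strong expression and an overnight incubation favor weak sticking, and washing never removes everything. But the tag-only resin and three other fragments meet the same abundant Osterix for the same time. Carryover or binding to the tag or beads should appear there too, and strong bands against blank lanes in three repeats make those explanations unlikely.

Nuclease can leave short, protected stretches of DNA or RNA, which is relevant because Osterix has zinc fingers and SIRT7 has basic regions that bind nucleic acids. To bridge them, however, a remnant must hold both proteins and survive digestion and five washes. Cutting long molecules removes most of the multiple contacts that make such bridges stable, so remnants are a poor explanation for strong, repeatable capture. A lysate protein could also connect the two, but the fragment would still be sufficient in your sense, since you aren't claiming direct contact.

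Bacterial preparations are rarely uniformly folded, so equal molar loading need not mean equal amounts of working bait. A blank fragment could therefore conceal another binding site, but that would matter only if you were calling your fragment the sole site. A misfolded portion of the positive fragment could be sticky, yet full-length SIRT7 captures Osterix too, which argues against a surface created by truncation. The salt and 1% NP-40 also discourage casual electrostatic and hydrophobic binding.

Finally, Osterix made in HEK293T cells may carry different modifications from Osterix in bone cells, and perhaps only some of it can bind. That would chiefly threaten to weaken your signal, and strong bands would show that enough suitable protein is present.

Yes, you could take that fragment forward. I am confident that this result would support the sufficiency you need, so go ahead with the finer mapping as planned.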